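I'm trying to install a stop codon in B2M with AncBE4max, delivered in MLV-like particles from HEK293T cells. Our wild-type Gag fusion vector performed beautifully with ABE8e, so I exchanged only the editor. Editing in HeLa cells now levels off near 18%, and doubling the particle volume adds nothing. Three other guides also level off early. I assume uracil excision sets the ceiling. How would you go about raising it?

What catches my eye is that your wild-type Gag was validated only with ABE8e, an enzyme fast enough that it may hide poor loading. Gag's viral codons can limit production of the entire fusion. Your plateau doesn't establish a repair ceiling, because helper Gag-Pol forms particles without cargo, and underfilled particles could saturate uptake.

Before adding uracil glycosylase inhibitor, do the following.

1. Humanize the codons of the Gag attached to AncBE4max. Change no amino acids, no other part of the fusion and nothing in the helper.
2. Prepare old and new particles together. Each T75 gets 1,125 ng fusion, 3,375 ng helper, 4,400 ng guide and 400 ng envelope plasmid.
3. Determine editor per capsid with Cas9 and p30 ELISAs.
4. Titrate both stocks, then compare them guide by guide at one matched dose.

Editor content may roughly double, though editing gains vary by site and few cell types have been tested. More cargo with more editing identifies a supply limit. Unchanged cargo calls for checking fusion expression and plasmid ratios. More cargo without more editing makes repair worth pursuing, alongside guide loading, release and deaminase activity.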